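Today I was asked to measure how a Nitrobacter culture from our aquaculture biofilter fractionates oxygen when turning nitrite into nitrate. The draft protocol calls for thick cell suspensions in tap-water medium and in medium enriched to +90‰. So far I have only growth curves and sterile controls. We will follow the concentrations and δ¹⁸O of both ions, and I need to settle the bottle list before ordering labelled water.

Ordinarily I would fit one parameter set to both media, but that could never show whether the answer changes with the label. If these cells exchange nitrite oxygen with water quickly, enrichment could magnify a flaw in my exchange model and bias the shared isotope effects.

I don't know that Nitrobacter does this. The concern rests on limited anammox evidence, and it matters less if exchange proves negligible. I'll compare nitrite labelling in live and sterile bottles.

My list becomes twelve live bottles: three each at tap, +25, +55 and +90‰, with every cell preparation distributed evenly. I'll model them one at a time, exchange included, using δnew nitrate ≈ ⅔δnitrite + ⅓δwater − E. Then I'll look at each parameter against water δ¹⁸O. It is tempting to trust the combined effect E because it fits tightly, but it needs the same test.

With no trend, I can merge the data. With one, I'll scan fixed common exchange rates, report whatever slope persists as model uncertainty, and cautiously lean on the tap-water estimates.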